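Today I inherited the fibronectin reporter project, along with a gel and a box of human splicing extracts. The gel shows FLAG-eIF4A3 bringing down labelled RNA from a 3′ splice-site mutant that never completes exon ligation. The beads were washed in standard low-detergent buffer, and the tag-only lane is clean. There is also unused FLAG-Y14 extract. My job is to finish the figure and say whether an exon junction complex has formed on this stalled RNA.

If I labelled that band "deposited" now, I could be mistaking recruitment for assembly. In gentle buffer, eIF4A3 recovers stalled RNA even without a deposition site, probably via spliceosomal proteins. A clean tag-only lane cannot exclude that.

I need 1% Empigen BB, which removes the loose association. Would it also wreck a Y14 pulldown, given that Y14 binds indirectly? It should not, because MAGOH–Y14 holds eIF4A3 shut on RNA and the whole assembly resists Empigen. I can skip UV.

I'll make a stalled version with a 15-nucleotide first exon, too short for deposition, and include the normal reporter as a positive control. Each bait goes in before the two-hour splicing incubation. Then I'll divide the reactions, keeping Empigen in one half through binding and every wash. After proteinase K and extraction, I'll run 12% inputs alongside and calculate (pulldown − tag-only)/input × 0.12.

I'll believe deposition if both baits keep the original stalled RNA in Empigen while eIF4A3 loses the short version. Recovery may not be lossless, so I'll compare the halves.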